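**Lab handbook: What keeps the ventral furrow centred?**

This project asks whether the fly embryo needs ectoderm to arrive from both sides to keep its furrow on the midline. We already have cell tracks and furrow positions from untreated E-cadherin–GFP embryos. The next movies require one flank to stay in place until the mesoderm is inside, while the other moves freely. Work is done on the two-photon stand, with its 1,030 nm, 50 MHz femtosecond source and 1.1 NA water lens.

1. **Put the focus on the boundary between the apical surface and the vitelline membrane.** Cauterizing here pins the tissue through mesoderm invagination. The apical cytoplasm is a tempting target, but spots placed just 2–5 μm into the tissue hold briefly and then let go, allowing more normal movement. The likely reason is that they fuse less firmly to the membrane.

2. **Fill the back aperture and set about 200 mW there, with 40 ms exposures.** Attaching tissue takes less power and a longer exposure than cutting it.

3. **Lay one ventrolateral row parallel to the anterior–posterior axis, adjusting focus along the way.** The egg is curved, so a fixed plane strays from the boundary. Allow 12–20 seconds for 150 μm.

4. **Film until invagination ends.** Even free lateral ectoderm is nearly still at first. Its shift of roughly 35 μm starts about six minutes after ventral cells have lost a fifth of their apical area, so a short movie can pass a weak anchor.

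5. **Make a kymograph across the row in every embryo.** Treated cells that resume travelling ventrally have come loose. Our depth guidance is practical experience, with no curve to predict holding time, and pulled tissue can also tear from a well-placed row.

6. **Treat the row as fixed only up to any release.** Then end the analysis or drop the constraint. Otherwise, a nearly centred furrow could be credited to an embryo whose flank was actually free.

7. **If a row lets go, fix the depth before changing other settings.** A few micrometres separate a lasting bond from a temporary one.

8. **Measure furrow position where the row held.** Expect displacement toward the pinned side.

9. **Recalibrate for a different lens, stage or species.** These settings apply to early Drosophila on these optics.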